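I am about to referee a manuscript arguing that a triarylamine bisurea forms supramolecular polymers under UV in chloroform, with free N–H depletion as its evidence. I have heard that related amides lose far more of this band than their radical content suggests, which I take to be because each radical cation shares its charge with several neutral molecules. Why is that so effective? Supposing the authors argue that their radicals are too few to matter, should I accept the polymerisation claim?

The mismatch is real in alkyl triarylamine trisamides in chloroform: apparent bonding rises by around twenty points with only a few percent of detectable radicals. Your mixed-valence account is plausible, but the mismatch alone does not establish it. You would see much the same if more molecules reacted than EPR registers. Either way, the new bands near 3200 and 1566 cm⁻¹ come from photo-oxidation products, and scarce radicals are no defence.

I would suspect the same trouble in a bisurea, though the authors need to test that. Ask for prompt FTIR and UV-Vis-NIR spectra of exposed and unexposed halves of one solution, at equal age and temperature. They should look for near-infrared absorption and new vibrational bands, allowing for different positions in a urea.

If oxidation accompanies depletion, 1 − A/A₀ gives only the maximum bonded fraction. Here A is the free N–H area and A₀ is that of neutral, fully dissociated bisurea at the same concentration and path length. They must not deduct the radical fraction.

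Recommend major revision, requesting that comparison and, if it reveals oxidation, independent evidence of polymers, for example from small-angle scattering.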